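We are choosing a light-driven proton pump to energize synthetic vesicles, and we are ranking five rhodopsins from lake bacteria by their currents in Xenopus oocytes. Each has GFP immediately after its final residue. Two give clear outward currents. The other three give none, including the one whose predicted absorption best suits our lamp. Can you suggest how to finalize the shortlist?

Keep the two responders as they are, and mark the other three undetermined. Directly attached GFP can shut down a functional pump. Swapping it for a small epitope may do the same, while removing it leaves any delivery problem unsolved.

Rebuild each silent candidate in two ways. Leave one copy untagged, with its natural C terminus. For the other, remove any predicted targeting peptide and fuse these parts in order: rat gastric H+/K+-ATPase β-subunit residues 1–105, Coccomyxa rhodopsin residues 1–10, candidate, Kir2.1 Golgi trafficking signal, eYFP and Kir2.1 ER export signal. Make sure the trafficking signal sits between rhodopsin and tag.

Using one oocyte batch, inject about 30 ng of cRNA per cell for the old constructs, the new ones and an established pump. After two to three days at 16°C with 1 µM all-trans-retinal, measure photocurrents over −120 to +30 mV.

Evidence for this rescue is limited to essentially one diatom pump, so assay any persistent nonresponders untagged in another system. For your vesicles, use a form that has shown activity.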